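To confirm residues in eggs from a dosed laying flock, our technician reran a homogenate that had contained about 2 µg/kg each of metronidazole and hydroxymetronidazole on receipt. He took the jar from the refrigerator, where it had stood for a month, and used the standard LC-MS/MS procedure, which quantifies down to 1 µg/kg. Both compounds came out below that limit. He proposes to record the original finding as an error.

The original finding may well be right, because these residues decline at 4 °C. Before choosing the procedure, he should have multiplied the starting levels by 0.40 for metronidazole and 0.25 for hydroxymetronidazole. That predicts about 0.8 and 0.5 µg/kg after a month, both below his limit. These are tentative planning factors, unsuitable for correcting results. He should reanalyse with a more sensitive validated preparation, calibrate from below 0.5 to above 2 µg/kg, and state the storage history. Next time, he should freeze aliquots at −20 °C on receipt, which preserves both compounds for a month.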